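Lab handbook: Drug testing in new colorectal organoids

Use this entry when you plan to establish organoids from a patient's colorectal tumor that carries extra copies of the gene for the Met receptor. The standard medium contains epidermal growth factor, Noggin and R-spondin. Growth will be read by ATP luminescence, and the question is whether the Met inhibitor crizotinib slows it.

1. At first plating, split the tissue between media with and without Met's ligand, hepatocyte growth factor (HGF). One mouse mammary tumor line needs HGF despite Met amplification. Findings vary between labs, so test each sample.
2. Confirm amplification in the outgrowth, because other cells can take over.
3. Wash out HGF, read baseline wells, then compare crizotinib with solvent in both media, because stalled organoids could hide sensitivity.
4. Omit HGF if it adds nothing, and test both ways if it merely helps. If growth requires it, judge crizotinib with HGF present.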